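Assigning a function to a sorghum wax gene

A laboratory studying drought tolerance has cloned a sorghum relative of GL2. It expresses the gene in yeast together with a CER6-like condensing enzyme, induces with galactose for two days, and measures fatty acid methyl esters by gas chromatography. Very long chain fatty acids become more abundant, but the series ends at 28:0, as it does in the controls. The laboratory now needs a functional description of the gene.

Describing the protein as one that only increases quantity could miss an entire elongation cycle, because the expression regime can set the apparent limit. Retest in a wild-type diploid with both genes behind GPD on high-copy plasmids, growing for 72 hours at 30°C in selective glucose medium. Verify that trace 30:0 is detectable, and look for longer products absent from empty-vector and both single-gene controls. Confirm in another diploid. Support for this regime comes from maize, so treat any sorghum limit as provisional until regimes and hosts have been compared.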